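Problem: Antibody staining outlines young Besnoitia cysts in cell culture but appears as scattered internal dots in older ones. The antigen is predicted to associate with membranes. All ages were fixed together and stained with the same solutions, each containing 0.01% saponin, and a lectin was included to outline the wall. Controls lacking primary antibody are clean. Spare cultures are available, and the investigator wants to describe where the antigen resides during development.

Possible cause: Detergent sensitivity can change with maturation, so identical handling does not guarantee comparable samples. In cultured Toxoplasma, continuous saponin can strip GRA5 from older cysts and imitate inward movement. The evidence is narrow and proteins differ, so test your youngest and oldest Besnoitia cultures first.

1. Prepare three coverslips per age. Fix for 10 minutes in 4% paraformaldehyde and quench with 0.1 M glycine.
2. Expose the first to 0.01% saponin for 10 minutes only. Wash, then use detergent-free blocking, antibody, lectin, and wash solutions. This step matters most for preserving the rim.
3. Block the second with 0.01% saponin for 30 minutes at room temperature and retain saponin throughout staining. It is needed because brief exposure can leave young walls unlabeled.
4. Process the third like the second, substituting 0.2% Triton X-100. Use it to reach the youngest walls and as an extraction control. Check here that your lectin binds this species.
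5. Locate cysts by transmitted light and confirm them with a bradyzoite marker validated for Besnoitia. Selecting by lectin could exclude young cysts.
6. For every age and treatment, calculate cysts with peripheral antigen divided by cysts imaged.
7. Where the wall is labeled, mask the widest plane and measure concentric one-pixel layers. Subtract background and divide each channel by its maximum. An antigen peak at or just outside the lectin peak suggests wall or membrane localization, which confocal imaging cannot cleanly separate.

Interpretation: Suspect extraction if older rims survive brief exposure but vanish with continuous detergent. Loss under every treatment makes a biological change more plausible, although poor access after the pulse remains possible. Internal dots may be displaced or newly accessible antigen, and a dark interior after brief exposure does not establish absence. None of these treatments can be relied on to reveal granules inside bradyzoites.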